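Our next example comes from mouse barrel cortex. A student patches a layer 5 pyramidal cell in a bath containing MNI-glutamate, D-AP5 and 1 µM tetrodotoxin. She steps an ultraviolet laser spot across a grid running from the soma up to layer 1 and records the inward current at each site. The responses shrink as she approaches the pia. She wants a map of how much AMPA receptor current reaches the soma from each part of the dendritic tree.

Should she worry about interneurons? Think about when they cause trouble. If you use ultraviolet uncaging to map synaptic input, you need presynaptic excitatory cells to spike. The same flash fires parvalbumin interneurons, which get there first and seem to suppress some of those spikes. Your map then reads low, unevenly across layers, and you would silence those interneurons briefly with halorhodopsin to uncover the missing input.

Now look at her bath. Tetrodotoxin blocks action potentials, so no interneuron fires, and there are no presynaptic spikes to lose. Her signal comes from glutamate acting directly on the cell she has patched. Adding an opsin would uncover nothing.

So she proceeds in the ordinary way. She keeps the flash energy constant, leaves time for recovery between sites, subtracts the baseline and averages repeated trials. She measures the peak of the current that begins almost immediately after the flash and plots it over the reconstructed dendrites. Her map reflects receptor density, illuminated membrane area and cable filtering together, which is just what she asked for.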